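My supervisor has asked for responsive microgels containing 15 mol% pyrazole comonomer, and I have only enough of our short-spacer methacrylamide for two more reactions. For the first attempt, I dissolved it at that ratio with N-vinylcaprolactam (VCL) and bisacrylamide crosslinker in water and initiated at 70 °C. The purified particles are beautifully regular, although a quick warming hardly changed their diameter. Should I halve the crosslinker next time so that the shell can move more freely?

Loosening the network is the usual response to weak swelling, but it presumes that a poly(VCL) shell exists. Yours may never have formed. A comonomer that reacts early and holds hydrophobic groups close to the chain can exclude VCL, and at your feed the product can be regular spheres of practically pure comonomer. Less crosslinker would not make those responsive.

Start with the material you already have. Dry a dialyzed portion, note its mass m in grams, and combine it with weighed benzyl benzoate in deuterated chloroform. In the proton NMR spectrum, integrate the standard's two-proton peak near 5.4 ppm and a pyrazole peak above 6 ppm that avoids its aromatic signals.

The comonomer amount is n = n_standard × (I/H)/(I_standard/2), where I is the pyrazole integral and H its proton count. Treating crosslinker as negligible, the VCL amount is v = (m − nM)/139.2 for comonomer molar mass M. The mole fraction is n/(n + v).

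Then repeat the sizing carefully at 20 and 50 °C. If the diameter stays level and poly(VCL) peaks are absent, conclude that VCL was excluded. If diameter and polydispersity climb, clumping may be concealing contraction.

For your target, I would switch to a long-spacer pyrazole methacrylate, which should follow feed over 5–15 mol%. It remains unclear whether the spacer or the polymerizable group deserves the credit. If you must keep your monomer, reduce its feed, initiate VCL and crosslinker alone, and add it about three minutes later. Some enrichment will persist, so use that product's measured composition to adjust your final run.

Take fresh micrographs, since late addition can change particle shape. Finally, confirm that warming increases turbidity and weakens the poly(VCL) signals in heavy water, and that cooling reverses both.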